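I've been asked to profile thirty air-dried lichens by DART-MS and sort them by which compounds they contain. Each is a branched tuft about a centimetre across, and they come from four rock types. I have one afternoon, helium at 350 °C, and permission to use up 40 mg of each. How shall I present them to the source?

These are things that crumble, and I'm about to blow hot gas across them towards the instrument. Whatever a stream breaks off travels with it, and can settle where it adds to later measurements. Whole dried leaves held in forceps can scorch and shed into a DART inlet, so being in one piece is no protection. I suspect lichens will do likewise. If so, one tuft's compounds would turn up in the next spectrum, and I'd merge groups that really differ.

I'll borrow the enclosure that works for leaves and powders, which holds back solids but passes analytes. That means a 7 cm filter paper folded twice into a cone, 10 mg in the tip, clamped shut on the gas axis for 30 seconds. Since it's unproven for lichens, I'll try one in triplicate, looking for signal-to-noise above 3 on the weakest ion of interest. Empty cones before and after should match, and the interface should be free of specks.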